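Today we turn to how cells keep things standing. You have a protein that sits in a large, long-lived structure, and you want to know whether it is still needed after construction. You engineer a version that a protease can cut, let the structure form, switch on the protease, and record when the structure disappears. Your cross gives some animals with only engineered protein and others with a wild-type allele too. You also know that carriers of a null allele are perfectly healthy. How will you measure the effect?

Start by finding an animal in which no target protein gets destroyed. That choice matters more than anything else I will tell you.

Many of you would pick the induced heterozygote. But think of two walls. One was built from a smaller delivery of sound bricks. The other was built from a mixed delivery, and then every brick of one kind was knocked out. The first is your null carrier, and the second is your induced heterozygote. The picture is only a proposed explanation, but for cohesin you should be prepared for about half the full phenotype. Call that zero, and you throw away half your effect.

So, first, make the engineered protein the sole source in your experimental animals. Second, take siblings of identical target genotype without the protease or its driver as negative controls. Keep that transgene heterozygous in the parent, or run a parallel cross. Third, express the protease in wild-type animals to test toxicity. Fourth, examine uninduced null carriers to test dosage. Fifth, score the induced heterozygotes as a group with partial loss.

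Now make sure that the structure formed properly and that your three controls agree. Fix an endpoint in advance, score about thirty samples per genotype, and compare each group with its uninduced match by a Mann-Whitney test, because the shifts may be small.

Finally, repeat with a different cut site and with a degrader. You may suspect that cleavage fragments are poisoning the heterozygote, but if degradation affects it too, that becomes unlikely.

I should add that this rests on one protein in one tissue, and other labs have had mixed outcomes. A protein that acts alone or exchanges quickly may be protected by the wild-type allele. Put your induced and uninduced heterozygotes side by side and see.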